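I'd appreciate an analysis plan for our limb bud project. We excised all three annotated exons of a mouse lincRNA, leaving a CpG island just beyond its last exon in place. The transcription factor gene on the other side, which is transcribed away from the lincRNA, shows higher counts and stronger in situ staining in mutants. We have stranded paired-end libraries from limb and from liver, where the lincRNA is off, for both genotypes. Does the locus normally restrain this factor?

The CpG island you left behind may mark an unannotated promoter. If it drives an antisense RNA that normally ends within the excised region, that RNA has lost its terminator and is heading toward your transcription factor gene on the gene's own strand. It could raise both counts and staining with no change at the factor's promoter. Empty lincRNA exons cannot exclude this.

1. Start with the most informative view. Plot uniquely mapped limb reads through both flanking genes, with separate tracks for each strand and genotype. Lower the axis limit until intergenic signal is visible.

2. Mark where wild-type transcripts really begin and end. Inspect the island and the region upstream of the annotated lincRNA start. Flag anything that starts outside the deletion and ends inside it.

3. Trace each flagged RNA in the mutant, asking whether it fades to background before the next gene.

4. Count reads by strand from the surviving promoter to the first breakpoint, and from the second breakpoint to the neighbor. Both alleles contain these windows, so test their counts between genotypes. Then divide reads by window kilobases and by millions of mapped reads to judge whether the extension is abundant enough to explain the gain.

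5. Assemble mutant reads de novo and look for a transcript that spans the junction and joins the factor's gene. Verify it with strand-specific RT-PCR or long reads. Such an RNA may make no protein.

6. Repeat in liver, checking that the island is silent too. A change without promoter activity suggests DNA effects, dissection, staging, or linked background.

If you find an extension, write that this allele increases RNA over the gene and that normal function remains open. Adding back a terminator would test causation. If good coverage reveals none, readthrough is unlikely, though you must still distinguish the RNA, its transcription, and the underlying DNA.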